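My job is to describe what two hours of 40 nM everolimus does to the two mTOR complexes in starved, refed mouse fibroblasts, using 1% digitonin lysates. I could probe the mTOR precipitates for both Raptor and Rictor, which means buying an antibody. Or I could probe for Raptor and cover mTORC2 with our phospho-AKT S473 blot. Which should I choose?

The cheaper route substitutes what an enzyme does for what it is bound to. Those are separate quantities: substrate phosphorylation also depends on phosphatases and feedback, and recovered binding depends on withstanding lysis.

Here the substitution would give me a false negative. With this treatment, phospho-AKT stays put while both Rictor and Raptor decline in the precipitate, so I'd record mTORC2 recovery as unaffected when it isn't. I couldn't have deduced that, and its mechanism is still open. The proxy fails in reverse too, since sapanisertib suppresses phospho-AKT without reducing these interactions.

I'll buy the antibody. Across four or more matched replicates, I'll divide each partner by precipitated mTOR and compare drug with vehicle, expecting both to drop. Phospho-AKT and phospho-S6 will come from the same lysates and be reported separately as signaling.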